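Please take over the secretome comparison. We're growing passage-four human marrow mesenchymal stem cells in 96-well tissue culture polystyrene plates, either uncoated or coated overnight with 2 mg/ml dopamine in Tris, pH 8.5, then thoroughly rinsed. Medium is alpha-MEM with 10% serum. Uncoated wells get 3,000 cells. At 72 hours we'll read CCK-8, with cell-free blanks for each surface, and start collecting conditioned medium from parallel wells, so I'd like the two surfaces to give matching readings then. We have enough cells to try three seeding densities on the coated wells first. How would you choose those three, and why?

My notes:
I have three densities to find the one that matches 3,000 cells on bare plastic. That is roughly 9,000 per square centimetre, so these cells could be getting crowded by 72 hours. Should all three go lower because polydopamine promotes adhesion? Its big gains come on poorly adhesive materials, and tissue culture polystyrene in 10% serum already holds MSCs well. So should they go higher instead? That depends on proliferation after attachment, which no argument from adhesion can settle. A small amount of experimental evidence suggests that it can suffer: on substantial polydopamine-only films, MSCs tend to attach well but divide more slowly, so an early lead in CCK-8 signal becomes a deficit by 72 hours. Activity per cell stays similar, and there are simply fewer cells. Not every lab sees this, and I can't predict its size here.

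I'll therefore try 3,000, 4,000 and 5,500 cells on the coating against the uncoated 3,000, leaning upwards to cover that risk while keeping equal seeding as the test of it. The blank-corrected 72-hour readings will decide the density, provided a quick look shows the top wells aren't confluent.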